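When a pulldown on immobilized kinase inhibitors recovers BRD4, it is natural to call it a passenger of its partner kinase CDK9. However, chemically diverse kinase-inhibitor beads enrich BRD2, BRD3 and BRD4 together. In HL60 extracts, these BET proteins are the most abundant proteins on beads carrying the PI3K inhibitor LY294002 or its PI3K-inactive analogue LY303511. Beads carrying VI16743, Cpd2 or linkable SB203580 also enrich all three, as do bisindolylmaleimide X, CTx0294885 and linkable dasatinib more weakly. Enrichment by these last six ligands is less certain.

LY294002 and LY303511 bind the first bromodomain of BRD4 directly. The BET inhibitor I-BET151 blocks capture on LY294002 beads, whereas ATP does not. The first-bromodomain mutation Y97A abolishes capture by both ligands, whereas the second-bromodomain mutation Y390A does not. The other six ligands may also occupy bromodomains, but this isn't established, and the proteins could instead arrive with other complexes or chromatin. BRD2 and BRD3 lack BRD4's C-terminal motif for recruiting CDK9-cyclin T, but BRD3 associates with the CDK9-containing super elongation complex, so co-enrichment alone doesn't prove direct binding.

Don't assume that every kinase ligand enriches BET proteins, or that an unlisted one does not. Neither recovering a partner kinase nor the lack of an obvious acetyl-lysine mimic rules out direct binding. Stable partners do travel with their targets, and indirect capture remains the right reading when BRD4 resists a BET inhibitor and leaves with its kinase under a selective kinase inhibitor.

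Define background with ligand-free beads, because subtracting the binders of a kinase-inactive analogue such as LY303511 would discard the BET proteins. Competition with free ligand shows specificity but not direct binding, since partners leave with their targets. Dose series of a BET inhibitor and MgATP, followed by the Y97A and Y390A mutants, work for locating the binding site. The choice of beads also affects apparent potency: LY294002 looks tens of times weaker against I-BET121 beads, which capture BRD4 through either bromodomain, than against its own beads.

For a quick check, split one lysate among ligand-free beads and ligand beads with vehicle, saturating JQ1 or I-BET151, or MgATP, then blot for BRD4, BRD2 or BRD3, and the suspected partner kinase. Direct binding is supported if the BET proteins exceed background, leave with the BET inhibitor while the kinase stays, and stay when MgATP removes the kinase. Until you have that result, start by labeling co-enriched BRD2, BRD3 and BRD4 as putative direct binders, with indirect capture not excluded, rather than dismissing them as kinase partners.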